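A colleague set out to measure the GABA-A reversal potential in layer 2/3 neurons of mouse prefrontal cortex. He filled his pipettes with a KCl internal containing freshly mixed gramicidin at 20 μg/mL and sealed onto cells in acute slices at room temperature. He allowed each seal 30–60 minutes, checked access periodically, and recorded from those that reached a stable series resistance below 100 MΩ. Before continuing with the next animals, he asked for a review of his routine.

Series resistance in a perforated patch falls as gramicidin forms pores in the membrane, so the sensible waiting time depends on how quickly the conditions let pores accumulate. In the cortex of a living mouse, with a warm, fresh mixture at 80 μg/mL, successful patches need only about 10 minutes. Experience there, though limited, is that patches remaining above 100 MΩ do not recover, which makes a long wait a poor use of the session.

He is using a quarter of that concentration in cool slices. The conditions for rapid perforation are absent, and good patches can ordinarily take tens of minutes. His allowance is right, and he should carry on as follows.

1. Prepare the solution freshly at his usual concentration, so that successive cells are comparable.
2. Note when the gigaseal forms, and deliver −10 mV steps every minute or so.
3. Obtain series resistance (Rs) in MΩ by dividing 10 by the transient's height in nA. Do this for both the observed peak and an exponential fit extrapolated to the start of the step, and average the two estimates.
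4. Give a healthy seal the full 30–60 minutes if it needs them. Start measuring when Rs holds steady below 100 MΩ, and try another cell if the seal deteriorates or time runs out.
5. Evoke GABA-A currents over a range of holding potentials, rechecking Rs as he goes. For uncompensated recordings, calculate Vm = Vcommand − 0.9 × I × Rs, and find the voltage at which the evoked current reverses.
6. Watch for a sudden, sustained shift of that voltage toward 0 mV, which means the membrane has torn and chloride has entered from the pipette.
7. Finish by breaking in on purpose. Seeing the shift only then supports the conclusion that the patch was intact during measurement.

His schedule needs no change.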